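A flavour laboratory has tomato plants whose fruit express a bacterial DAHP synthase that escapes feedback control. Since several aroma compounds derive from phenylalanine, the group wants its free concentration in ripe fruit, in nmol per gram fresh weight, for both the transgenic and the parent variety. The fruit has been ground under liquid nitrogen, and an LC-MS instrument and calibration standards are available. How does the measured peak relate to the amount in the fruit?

Let the fruit contain P of phenylalanine and A of its precursor, arogenate. Even mild acidity converts a fraction f of arogenate into phenylalanine. After correction for losses, the measured amount is therefore

M = P + fA.

The relative error is fA/P. With water partitioning, f is around 0.5, so an arogenate pool four times the phenylalanine pool would triple the reading. Deregulated DAHP synthase can raise A enormously, so the error falls mainly on the transgenic. Labelled phenylalanine corrects losses but leaves fA untouched.

The first task is to shrink f, which pH 10 brings to about 0.05 or less.

1. Extract 30–40 mg of powder for one hour on ice in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline and 10 µM ¹⁵N-arogenate. Prephenate aminotransferase makes this label from prephenate and ¹⁵N-aspartate.
2. Spin at 20,000 × g for 5 minutes at 4 °C.
3. Combine 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10.
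4. Vortex for 5 minutes, spin again, and freeze-dry up to 250 µL of the upper phase.
5. Dissolve it in 100 µL of 80% methanol with 1 mM NaOH.

Conversion inside the spectrometer would add another term unless the compounds arrive separately. Use zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid. At m/z 164.071 in negative mode, the peak matching the phenylalanine standard gives M, and the later peak measures arogenate.

The label converts just as native arogenate does. Allowing for aliquots and recovery,

f = moles of ¹⁵N-phenylalanine at phenylalanine's retention time / moles of ¹⁵N-arogenate added.

Correct A using ¹⁵N-arogenate recovery, since norvaline recovers much better. Then P ≈ M − fA.

These typical fractions may not hold in fruit, so measure f and compare a water-partitioned aliquot.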